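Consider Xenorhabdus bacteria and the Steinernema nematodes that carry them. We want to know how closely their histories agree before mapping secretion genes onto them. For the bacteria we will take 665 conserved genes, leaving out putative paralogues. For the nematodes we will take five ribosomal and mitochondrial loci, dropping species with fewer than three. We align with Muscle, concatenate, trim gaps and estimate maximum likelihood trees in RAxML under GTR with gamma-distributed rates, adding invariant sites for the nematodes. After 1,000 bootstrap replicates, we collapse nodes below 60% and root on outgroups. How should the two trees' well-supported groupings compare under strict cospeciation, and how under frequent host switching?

Your comparison depends on whether conflicts between the trees reflect history or reconstruction error, so it is fair to ask whether maximum likelihood itself could create them. To change your conclusion, the method would have to produce several wrong but well-supported groupings. That can happen with severe compositional bias or long branches, but it is unlikely to be widespread within these genera under a model allowing rate variation. Bayesian inference with similar models would probably recover the same strong groupings, differing mainly at weak nodes that you already collapse.

The unequal amount of information matters more. Your 665 genes should resolve most bacterial relationships, and recombination in a minority of them is unlikely to overturn the combined signal. The five nematode loci amount to roughly two linked histories, ribosomal and mitochondrial, with some data missing. Expect unresolved deep nodes and perhaps an occasional misplaced close relative through lineage sorting or introgression. This could explain an isolated conflict, particularly at 60 to 70% support, but hardly repeated, strongly supported pairings of closely related bacteria with distant hosts. A polytomy counts as neither agreement nor conflict.

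Under strict cospeciation, once you match each bacterium to its host, the well-supported groupings should mirror one another. Sister nematodes should carry sister bacteria, and host clades should correspond to bacterial clades, although the nematode tree will be less resolved. Under frequent host switching, you should see multiple conflicts supported in both trees, with related bacteria in distant nematodes and related nematodes carrying distant bacteria. Some matching groups may persist, especially if switches favour related hosts, so a few matches would not establish strict cospeciation. Your plan is suitable for distinguishing these broad patterns before you map the secretion genes.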